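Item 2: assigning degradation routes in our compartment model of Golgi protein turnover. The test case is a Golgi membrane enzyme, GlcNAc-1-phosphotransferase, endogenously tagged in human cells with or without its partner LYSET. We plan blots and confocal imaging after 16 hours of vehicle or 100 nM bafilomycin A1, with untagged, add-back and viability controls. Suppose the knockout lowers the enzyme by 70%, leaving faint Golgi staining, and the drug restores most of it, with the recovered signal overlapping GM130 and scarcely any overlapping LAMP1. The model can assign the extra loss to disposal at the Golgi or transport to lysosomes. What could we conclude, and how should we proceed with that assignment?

Recovery with bafilomycin would suggest that the extra loss depends on acidification, and your controls would deal with background staining, unrelated effects of the knockout and dying cells. The harder part is what the GM130 overlap means.

Inferring a disposal site from where a protein accumulates works when the inhibitor stops destruction but leaves delivery intact. For cargo already committed to lysosomes, bafilomycin can come close to that. Your enzyme starts in the Golgi, which is itself acidified by the V-ATPase that the drug inhibits. Sixteen hours of treatment can disturb Golgi sorting, exit and onward endosomal traffic. Enzyme normally destined for lysosomes could therefore pile up at its starting point, with scarcely any reaching LAMP1 compartments. A pH-dependent disposal process within the Golgi would give the same picture, so better colocalisation would not separate them.

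The faint Golgi staining in untreated knockouts doesn't settle it either, since newly made enzyme passes through there on either route, and enzyme reaching lysosomes may vanish quickly. Lysosomal delivery is a plausible fate for a membrane protein that has lost its retention partner, but these data would not demonstrate it.

What would help is preserving the enzyme at its destination without changing compartment pH. Lysosomal protease inhibitors can do that, although inhibition may be incomplete. LYSET loss also impairs mannose-6-phosphate tagging and changes which hydrolases lysosomes contain, so a negative result would carry less weight than a positive one.

For now, record a bafilomycin-sensitive loss with the route unassigned, and repeat the blots and imaging in both genotypes with E-64d, leupeptin and pepstatin A in place of bafilomycin. If tagged enzyme or its fragments accumulate in LAMP1 compartments preferentially in the knockout, assign transport to lysosomes, to the extent that the recovery accounts for the loss. If they don't, leave the route unresolved and use another test case for the model, because that failure alone would not establish disposal at the Golgi.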